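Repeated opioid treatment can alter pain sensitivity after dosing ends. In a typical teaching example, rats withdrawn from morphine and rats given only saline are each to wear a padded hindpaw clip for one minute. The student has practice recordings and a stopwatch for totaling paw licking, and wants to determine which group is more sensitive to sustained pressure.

An animal busy shaking its paw probably has less opportunity to lick it, so the more sensitive group can have the lower licking total. Time shaking and licking separately during the pinch, then continue for a fixed period after release, initially five minutes. More shaking, followed by licking that persists after controls have settled, indicates a heightened response. Conclude that sensitivity is lower only when responding declines without a substitute behavior and movement is normal. This reasoning rests on limited mouse evidence, so check it by plotting shaking against licking for each rat.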